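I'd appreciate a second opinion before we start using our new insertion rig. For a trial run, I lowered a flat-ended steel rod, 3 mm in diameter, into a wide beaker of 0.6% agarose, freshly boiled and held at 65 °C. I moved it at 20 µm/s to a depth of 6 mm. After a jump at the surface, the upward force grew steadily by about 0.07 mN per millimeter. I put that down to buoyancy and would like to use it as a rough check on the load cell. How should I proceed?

A quick diagnosis of gel damage from your blunt rod would be mistaken. That concern belongs to set agarose, where flat ends can generate conical fractures and compact the material beneath them. Force can then grow tens of times faster than with a slender point cutting a straight slit, and shaft friction can also make it climb. Experience varies from lab to lab, so image the track and measure extraction force when you move on to solid phantoms.

Freshly boiled agarose held at 65 °C is liquid. It cannot crack or grip the rod, and viscous drag is negligible at your speed. Go ahead with the buoyancy calculation.

First, exclude the surface jump, which comes from the meniscus. Then fit a line to the remaining data. Compare its slope with ρgA, the liquid's density times gravitational acceleration times the rod's cross-sectional area. With a density near 1,000 kg/m³ and an area of 7.1 mm², you should expect about 0.069 mN/mm. Your reading agrees, so the load cell passes this rough check.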